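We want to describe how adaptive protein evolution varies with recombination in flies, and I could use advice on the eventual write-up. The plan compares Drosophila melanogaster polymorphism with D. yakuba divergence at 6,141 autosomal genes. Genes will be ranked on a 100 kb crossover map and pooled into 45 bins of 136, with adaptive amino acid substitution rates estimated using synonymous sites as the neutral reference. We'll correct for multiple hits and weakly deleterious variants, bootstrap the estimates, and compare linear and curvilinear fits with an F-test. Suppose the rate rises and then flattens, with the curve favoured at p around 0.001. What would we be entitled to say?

Your method assumes that synonymous sites are neutral, which is only approximately true in flies. Selection on codon usage can depress synonymous divergence more than polymorphism, inflating adaptive estimates. To create your curve, though, that bias would have to be large and itself rise and flatten with recombination. Current codon selection in D. melanogaster is generally weak, so I would expect it to shift the values more than the shape. Short introns would offer a useful cross-check.

The approach also assumes that today's map represents the history over which substitutions accumulated. Map noise and divergence from D. yakuba could flatten the upper end, since the highest-ranked windows tend to be overestimated. That makes the position of the bend uncertain, but the broad contrast between low and high crossover regions should survive, and diminishing returns are expected once linkage stops limiting selection.

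You would be entitled to say that the estimated adaptive substitution rate in these autosomal genes increases with crossover rate and levels off, with a curve fitting significantly better than a line. This is consistent with recombination relieving Hill–Robertson interference. Report the plateau with its bootstrap interval, and present it as an association across bins, without claiming an exact threshold or that interference vanishes above it.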